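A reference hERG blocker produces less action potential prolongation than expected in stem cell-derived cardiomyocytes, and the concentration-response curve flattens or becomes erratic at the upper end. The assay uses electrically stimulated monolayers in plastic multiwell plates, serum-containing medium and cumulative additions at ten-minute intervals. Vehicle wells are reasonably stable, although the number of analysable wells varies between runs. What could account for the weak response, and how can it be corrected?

The likeliest cause is low free drug exposure, with lost pacing capture and selective well exclusion distorting the upper end.

- Serum binding and plastic adsorption deplete lipophilic blockers. Use serum-free medium and fresh dilutions in glass, or switch to the less sticky E-4031.
- Ten minutes may not reach steady state. Apply one concentration per well for 30 minutes, with time-matched vehicle controls.
- Strong block causes afterdepolarisations and missed beats, so the most responsive wells drop out, especially at faster rates. Verify 1:1 capture, pace at 1 Hz or slower if intrinsic beating allows, report the fraction captured at each concentration, and count arrhythmic wells as responders.

Inspect the top-concentration traces first, then follow one midrange concentration for 40 minutes with and without serum. If the response stays weak, measure well concentrations and test 10 to 100 nM E-4031 to check the cells' sensitivity.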